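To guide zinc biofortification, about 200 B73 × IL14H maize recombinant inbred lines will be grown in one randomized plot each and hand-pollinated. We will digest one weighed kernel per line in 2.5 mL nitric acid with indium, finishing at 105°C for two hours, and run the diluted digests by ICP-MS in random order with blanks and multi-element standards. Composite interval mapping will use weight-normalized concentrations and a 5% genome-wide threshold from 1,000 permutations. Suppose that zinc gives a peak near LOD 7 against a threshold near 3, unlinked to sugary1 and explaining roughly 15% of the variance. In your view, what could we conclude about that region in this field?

If this peak proved misleading despite clean blanks and good standards, the first step to revisit would be kernel sampling, since no analytical control shows whether one kernel represents its plot. Kernel variation and sporadic contamination, however, should be independent of marker genotype. They mainly weaken associations, and this peak has emerged despite them. A false peak would require extreme values to cluster by chance in one allele class. With about 100 lines per class and a permutation threshold built from those same values, that is unlikely to produce LOD 7 against a threshold of 3.

The controls also cannot distinguish greater zinc delivery from less dilution by starch. The obvious source of that effect in this field corn by sweet corn cross is sugary1, but the peak is unlinked to it. Another locus could alter kernel size or embryo proportion, although nothing given points to one, and the concentration difference would still be real. Mapping the recorded weights and zinc per kernel would help clarify its breeding value.

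The sound conclusion is that the region contains one or more loci whose parental alleles affect kernel zinc concentration in this population and field. It explains roughly 15% of the observed variance, possibly somewhat overestimated because detected peaks tend to be favoured by chance. Smaller loci may have been missed, and neither the causal gene nor performance in other environments is established, but the region is a credible candidate for biofortification.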